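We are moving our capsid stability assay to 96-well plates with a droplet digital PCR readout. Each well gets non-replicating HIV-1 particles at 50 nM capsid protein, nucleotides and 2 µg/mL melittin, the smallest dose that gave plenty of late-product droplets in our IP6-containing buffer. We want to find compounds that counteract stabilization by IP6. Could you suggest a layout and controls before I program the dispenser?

Spend the first plate establishing that your signal needs IP6. Below roughly 2.5 µg/mL melittin, particles at your concentration may finish DNA without supplementation, perhaps because they retain protective membrane. Digital PCR would count that DNA accurately while your screen missed the compounds you want.

1. Assign rows to 0, 1, 2.5, 5, 10 and 20 µg/mL melittin, and reserve another for wells lacking dNTPs.
2. Give half of each row 40 µM IP6 and the other half none. Hold particles, buffer and solvent constant.
3. Seal, incubate for 16 hours at 37°C, and quantify early and late targets.
4. For each row, calculate late copies with IP6 divided by late copies without. Report "at least" when the latter matches the no-dNTP wells.
5. Screen at a dose on the high plateau of this ratio that preserves a strong supplemented signal. Provisionally budget for 10 µg/mL.

Support for the low-dose effect is limited, and the membrane explanation is unproven. Keep both IP6 controls on every plate and recheck each melittin lot.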